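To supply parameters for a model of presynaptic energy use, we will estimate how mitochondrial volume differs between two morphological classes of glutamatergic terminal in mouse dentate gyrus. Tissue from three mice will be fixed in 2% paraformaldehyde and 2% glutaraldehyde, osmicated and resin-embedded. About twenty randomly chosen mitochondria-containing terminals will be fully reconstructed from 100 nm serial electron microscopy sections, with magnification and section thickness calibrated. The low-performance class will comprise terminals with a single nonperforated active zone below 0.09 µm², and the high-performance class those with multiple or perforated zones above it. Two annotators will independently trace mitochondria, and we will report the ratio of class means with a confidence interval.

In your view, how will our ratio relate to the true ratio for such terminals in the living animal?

The first thing I would weigh is tissue processing. Fixation, dehydration and embedding can alter mitochondrial volume, perhaps by tens of percent, but a shared proportional change cancels in a ratio. To mislead you, mitochondria in one class would have to swell or shrink substantially more than those in the other. These are glutamatergic terminals in the same well-crosslinked tissue, so I see little reason for that.

Sectioning is slightly less even-handed. A small mitochondrion spans only a few 100 nm sections, and overprojection at its edges inflates it proportionally more than a large one. That could pull the ratio towards one, but with full reconstructions and calibrated thickness, I would roughly estimate a differential error of ten percent or less. That matters only if the classes barely differ.

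I also considered the 0.09 µm² cutoff. Active zone size is continuous, so another boundary would give another ratio. However, you are asking about these defined classes, and you assign them without reference to mitochondrial volume. The split cannot create a systematic difference unless volume really varies with synaptic morphology, and shrinkage should affect the eligibility of only borderline terminals.

I would expect your ratio to approximate the living ratio well, even if the absolute volumes are off. With about twenty terminals from three mice, sampling uncertainty will probably exceed any of these biases. Use it in the model, with its interval, as the ratio for mitochondria-containing terminals of these two classes.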